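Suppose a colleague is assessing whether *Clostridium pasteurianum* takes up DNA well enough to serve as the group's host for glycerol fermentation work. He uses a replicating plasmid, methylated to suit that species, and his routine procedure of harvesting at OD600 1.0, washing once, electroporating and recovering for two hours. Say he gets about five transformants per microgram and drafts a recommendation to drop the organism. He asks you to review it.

That recommendation would mistake one procedure's yield for the organism's limit. In a solvent-producing clostridium, preparation and recovery can change yield a thousandfold or more, although labs disagree on the gain and it isn't established for this species. He should compare his routine with these changes made together: harvest at OD600 0.2–0.25, two cold anaerobic washes, 10% (w/v) DMSO and at least four hours of recovery. Using the same plasmid for both, he should calculate colonies ÷ (µg of DNA × fraction plated), repeat any clear win with fresh cells, and judge the host by the better method.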